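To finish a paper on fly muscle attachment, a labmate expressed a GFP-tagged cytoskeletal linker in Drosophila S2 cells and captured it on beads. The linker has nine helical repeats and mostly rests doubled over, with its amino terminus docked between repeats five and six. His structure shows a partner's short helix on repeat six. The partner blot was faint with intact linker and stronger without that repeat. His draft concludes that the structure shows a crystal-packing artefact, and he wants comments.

The blot does not justify discarding the structure. His reasoning assumes that the other eight repeats are equally accessible in both constructs, yet the deletion removes part of the docking site that keeps the linker shut. Below saturation, a rough guide is:

Recovery ∝ Σ (accessible fraction of each site ÷ its dissociation constant).

Intact linker may give a faint band because most sites are hidden. Exposing several can more than repay the loss of a real one. I recommend the following work.

1. Map each mutation against the closing contacts before predicting its effect. This matters most. With a mostly closed protein, an adjoining deletion and plausible alternative sites, favour a gain. A destabilising point mutation carries the same risk.

2. Remove the partner's helix, or substitute alanine for its most buried hydrophobic residues. Test this against both linkers. It should eliminate the original binding and the increase.

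3. Run AlphaFold Multimer with the helix and each repeat separately, joining the segments of any interrupted repeat according to the structure. Include a known binder and a known non-binder, and distrust the screen unless they separate. Rank repeats by low interchain predicted aligned error and agreement among the five top models.

4. Use short fragments as bait, since they escape the masking. Include repeat six, the best candidates and a predicted non-binder. A positive fragment with several repeats identifies only a region, and one that dimerises might bring along the cells' own linker.

5. Compare full-length variants in three or more experiments, dividing partner signal by captured bait. Show GFP alone, because fold changes mean little if wild-type barely exceeds it.

If other fragments bind, he should report further sites alongside the crystallographic one. Opening is plausible but unproven, and he can check it by introducing an independent activating mutation with and without repeat six.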